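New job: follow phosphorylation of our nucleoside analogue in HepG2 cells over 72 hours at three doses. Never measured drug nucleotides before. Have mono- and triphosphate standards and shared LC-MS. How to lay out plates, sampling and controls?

I'd use 6-well plates, one set per harvest, and pilot the top dose at 4 and 24 hours to check that you can detect triphosphate.

1. Seed about 300,000 cells per well and dose the next day. Try 1, 10 and 100 µM, provided the highest is nontoxic.
2. Harvest at 2, 6, 24, 48 and 72 hours. Allow triplicates plus a counting well for each dose and vehicle, which expands each harvest to three plates. Aim for three independent runs.
3. Include drug added and immediately removed to measure carryover, and cell-free medium to check stability.
4. Save some medium, rinse twice quickly with ice-cold saline, and scrape into 0.5 mL of cold 70% methanol containing internal standard, such as labelled ATP. Pellet debris and store extracts at −80 °C.
5. Use polymeric zwitterionic HILIC with ammonium carbonate near pH 9. Ion pairing also works but contaminates shared instruments.
6. Calibrate in untreated cell extract and report pmol per million cells. Diphosphate will be semiquantitative without a standard.

Spike triphosphate into one untreated sample before extraction to check recovery and breakdown. Make sure the phosphate forms separate chromatographically, because triphosphate fragments in the source and mimics the others. If cell levels are low despite good recovery, check the saved medium for monophosphate, since charged products can still be exported or leak from damaged cells.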